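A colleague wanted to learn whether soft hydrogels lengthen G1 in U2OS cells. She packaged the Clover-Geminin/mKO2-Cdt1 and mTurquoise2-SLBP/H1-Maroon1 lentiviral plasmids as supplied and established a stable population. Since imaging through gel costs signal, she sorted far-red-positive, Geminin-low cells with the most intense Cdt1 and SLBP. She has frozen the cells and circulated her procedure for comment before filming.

This line should be rebuilt, because poor cycling could obscure the response to stiffness. Stable lentiviral H1-Maroon1 can hinder U2OS proliferation, and the other three reporters already separate G1, S and G2. She should delete the fusion before packaging and select each vector with its own antibiotic. Her gate also favors quiescent or senescent cells, so she should instead take G1 cells with modest Cdt1 and moderate SLBP. The case against the histone rests on little evidence, which makes it worth comparing the growth of both lines with parental cells.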